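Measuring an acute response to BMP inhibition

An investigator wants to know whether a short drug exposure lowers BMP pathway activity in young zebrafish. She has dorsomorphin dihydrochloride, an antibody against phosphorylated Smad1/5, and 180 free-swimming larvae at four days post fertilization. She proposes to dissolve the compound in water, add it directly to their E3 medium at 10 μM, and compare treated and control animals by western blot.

This compound calls for an extra step in early embryos. When the water-dissolved salt is given at 10 μM from late blastula, dorsalization is reported to be much weaker if the chorions remain, so those embryos should be dechorionated first. The evidence is an unquantified observation from one laboratory, and the presumed cause is reduced drug access.

These animals, however, are already swimming. Zebrafish hatch at roughly two to three days, so no chorion lies between the larvae and the medium. Pronase would serve no purpose, and the investigator should add the drug directly, as she proposed.

1. Dissolve the salt in water at 10 mM, and keep aliquots at −80°C.
2. Distribute the larvae among six dishes of 30, assigning three to drug and three to vehicle. Ordinary plastic is suitable, since larvae do not need the agarose that protects naked blastulae.
3. For each treated dish, mix 5 μL of stock into 5 mL of E3. For each control, use 5 μL of water.
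4. Replace the old medium with these solutions, leaving little behind but never letting the larvae dry.
5. Incubate in the dark at 28°C for the same period, such as a few hours. Check that heartbeat and touch responses remain normal.
6. Euthanize the larvae by the approved procedure, and lyse each group in cold buffer containing protease and phosphatase inhibitors.
7. Blot equal amounts of protein, normalize the phosphorylated Smad1/5 signal to total Smad or a loading control, and compare the groups.

Dorsalization is not expected, because the body axis was patterned days earlier. If the signal barely changes, examine the stock, the antibody and the exposure time. A dose suited to blastulae may also need adjusting for larvae, which a small concentration series will show, although higher doses carry more risk of off-target effects.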